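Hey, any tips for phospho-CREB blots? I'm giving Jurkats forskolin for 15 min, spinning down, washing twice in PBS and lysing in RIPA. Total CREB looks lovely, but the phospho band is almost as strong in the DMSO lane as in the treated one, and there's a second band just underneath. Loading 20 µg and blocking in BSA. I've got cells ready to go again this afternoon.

My bet is the harvest: spinning and washing can induce phospho-CREB in controls while the forskolin signal fades. The lower band is almost certainly phospho-ATF1, which most Ser133 antibodies also recognize.

For this afternoon:

1. Aliquot the cells and rest them for two hours at 37 °C in 0.5% serum to lower the baseline.
2. Add 10 to 20 µM forskolin or DMSO for 10 to 15 minutes, mixing gently.
3. Spin cold for 30 seconds, skip the washes and lyse directly in hot SDS sample buffer. Boil, shear and load equal cell numbers. If you keep RIPA, add fresh phosphatase inhibitors.

Include a DMSO sample harvested the old way to test the handling, and forskolin plus 100 µM IBMX as a positive control. If even that shows no increase, try fresh forskolin.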